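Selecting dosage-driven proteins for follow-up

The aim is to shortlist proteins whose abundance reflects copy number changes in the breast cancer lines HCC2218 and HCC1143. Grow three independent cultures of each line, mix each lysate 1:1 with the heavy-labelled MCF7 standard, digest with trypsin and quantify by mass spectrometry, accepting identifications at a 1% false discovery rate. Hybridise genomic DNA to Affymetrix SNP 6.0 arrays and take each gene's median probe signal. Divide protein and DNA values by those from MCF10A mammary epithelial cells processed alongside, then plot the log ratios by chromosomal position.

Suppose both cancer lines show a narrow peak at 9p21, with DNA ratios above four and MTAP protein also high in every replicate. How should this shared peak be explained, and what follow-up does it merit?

Each plotted value is a fraction, so a peak can come from a large numerator or a small denominator. Two unrelated tumours could share an amplicon, but 9p21 is typically lost in cancer, and both comparisons use the same reference.

The DNA signal begins with genomic fragments, which are amplified and hybridised to probes. Where the sequence is absent, the probes still report background. MCF10A, although non-tumorigenic, carries a homozygous 9p21 deletion covering CDKN2A and CDKN2B, immediately beside MTAP. Dividing an ordinary signal by background can readily give a ratio above four. A single-copy loss would give only about twofold, but complete loss is sufficient, and it also explains the narrow, shared peak. If the deletion includes MTAP, as these results suggest, the protein ratio is inflated for the same reason. Replication would simply reproduce the effect.

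The protein passes through a further division, because each light peptide is measured against its heavy MCF7 partner. That standard normally cancels, but MCF7 is also MTAP-deleted. The cancer samples would therefore give real light peptide over heavy-channel noise, while MCF10A would give roughly noise over noise. The identification can be correct at a 1% false discovery rate while the size of the ratio is meaningless.

The peak is best explained as a deletion in MCF10A, with the cancer lines retaining the locus, and MTAP should not be shortlisted as amplified on this evidence. The follow-up is a brief check: inspect the undivided array signals and the separate light and heavy peptide intensities, then recall copy number against a diploid panel or matched normal DNA. Genomic qPCR and an MTAP immunoblot including primary mammary cells would confirm it. Other shared peaks and troughs should be screened against MCF10A's own profile before any are pursued.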